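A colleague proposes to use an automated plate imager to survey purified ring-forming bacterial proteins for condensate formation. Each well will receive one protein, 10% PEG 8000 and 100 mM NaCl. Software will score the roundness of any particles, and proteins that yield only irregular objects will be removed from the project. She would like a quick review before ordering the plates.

Irregular objects can appear because a protein enters the well assembled. Synechocystis IM30 aggregates in this mixture, although it forms droplets once its barrels are dismantled, so her software would discard it. For her rings, a retest with 3 M final urea is the first thing to try. She should confirm dissociation and a folded core by light scattering and circular dichroism without PEG or salt, adjusting urea if necessary. She should then reimage, checking assembly-defective mutants without urea where available. I recommend approval with this retest required before any removal.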